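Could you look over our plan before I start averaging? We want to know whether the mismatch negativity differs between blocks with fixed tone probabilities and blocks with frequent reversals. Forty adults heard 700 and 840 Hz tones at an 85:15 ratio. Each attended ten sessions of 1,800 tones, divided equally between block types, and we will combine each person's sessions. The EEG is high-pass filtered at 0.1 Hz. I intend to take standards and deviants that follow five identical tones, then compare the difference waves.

Your plan is sound. Requiring five predecessors causes trouble when it leaves only 50 or 60 trials per tone type and block type, as a single session would. With drift remaining after gentle filtering, a small change in mismatch can then go undetected, and I would lower the minimum to two.

You have ten sessions, however, which makes 9,000 tones per block type for each person. About one tone in fifteen will qualify as a deviant, so expect roughly 600 before artefact rejection. With single-trial noise σ and four equal cells of n trials, a person's interaction has standard error 2σ/√n. Yours will be about a third of what one session would give, so there is no shortage of trials to remedy.

Keep five, and take the sixth tone of each run as the standard. Confirm the counts after cleaning, subtract standards from deviants within each block type, and test the difference between those waves across participants. Specify the electrodes and window beforehand, including central sites near 200 ms, and report the effect with its confidence interval.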